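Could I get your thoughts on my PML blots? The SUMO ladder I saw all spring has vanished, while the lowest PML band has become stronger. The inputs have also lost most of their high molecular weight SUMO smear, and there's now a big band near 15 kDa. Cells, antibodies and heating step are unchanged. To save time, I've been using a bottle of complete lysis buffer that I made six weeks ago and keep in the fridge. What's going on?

Your lysis buffer has almost certainly stopped inhibiting SUMO proteases. Assuming it contains NEM, that hydrolyzes in water and will be long gone after six weeks, and ordinary protease cocktails don't block SENPs. They strip SUMO within minutes of lysis, which collapses the ladder into unmodified PML, removes the smear and releases the free SUMO you see near 15 kDa.

For the next harvest, I would do the following.

1. Make new base buffer containing only buffer, salt, detergent and any EDTA, at pH 7 to 7.5. This part can live in the fridge.
2. Dissolve NEM in ethanol at 0.5 M (about 63 mg/mL), handling the powder in a hood. Add it to 20 mM just before use, along with fresh protease inhibitors.
3. Leave DTT and mercaptoethanol out until the sample buffer step, because they consume NEM.
4. Wash the cells in cold PBS containing 10 mM NEM, lyse on ice and get them into sample buffer promptly.

To confirm it, lyse three matched dishes, one in the old buffer, one in fresh buffer and one directly in hot 2% SDS sample buffer, then blot for PML and SUMO. The ladder and smear should return in the last two, with less free SUMO.

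If only the SDS sample recovers, replace the NEM powder, which deteriorates with moisture, and check the pellet, since modified PML is poorly soluble in mild detergent. Hot SDS lysis followed by sonication is a good routine method for PML anyway, and you can dilute to 0.1% SDS in Triton buffer for an IP if you omit the dye and reducing agent. In the unlikely event that none recovers, thaw a fresh vial of cells.

Adding NEM now won't rescue lysates made with the old bottle, so repeat any SUMO comparisons that relied on them. To keep the time saving, store preweighed NEM in dry, sealed tubes and dissolve one per harvest.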